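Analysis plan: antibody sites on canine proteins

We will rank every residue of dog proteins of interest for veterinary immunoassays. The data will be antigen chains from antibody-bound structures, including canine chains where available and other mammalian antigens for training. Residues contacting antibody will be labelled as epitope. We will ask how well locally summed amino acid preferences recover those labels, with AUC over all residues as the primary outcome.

**Background.** All non-epitope residues will enter the table, regardless of burial. Restricting it to the reachable surface is intuitive, but is known to reduce all-residue AUC for summed propensities on chains from antibody complexes. Without an exposure term, the cost rises from very little at 1% relative solvent accessibility (RSA) to almost 0.1 at 10%. Refitted exposure offsets it only partly. Removal of the contrast between surface and core is the likely cause, with reduced counts a possible contributor. We anticipate the same behaviour in canine antigens and will check for it.

**Procedure.**

1. We will assign folds by homology and confine fitting to training folds.
2. Each amino acid will receive p = log(epitope frequency / background frequency).
3. Each residue will receive the weighted sum of p within a Cα distance d of 22 Å, using weights of 1 − 0.8d/22 and no sequence smoothing.
4. We will subtract the neighbour count in the side-chain-facing half-sphere, tuning its radius and weight, for an expected gain near 0.01.
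5. We will calculate held-out AUC and inspect glycoproteins individually, since some can fall below chance.
6. Where possible, we will also score biological assemblies and exclude other known epitopes from the negatives. These measures together should raise AUC modestly. Tables will be compared on single chains, as the advantage over filtering is unsettled for assemblies.

**Sensitivity analysis.** On identical held-out families, we will compare the full table, a table filtered at 10% RSA, and twenty tables randomly thinned to the filtered epitope and background counts, each with and without refitted exposure. If the filtered table falls below nearly all thinned tables, we will conclude that sample size alone does not explain the loss. If thinning does similar harm, we will retain buried residues and repeat the comparison with more structures.

**Decision.** We will use the full table unless filtering outperforms it consistently across families.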